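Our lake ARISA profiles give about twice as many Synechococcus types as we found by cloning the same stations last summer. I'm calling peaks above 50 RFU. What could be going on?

Most likely, 50 RFU is letting in artefacts, while cloning missed some rare types.

1. Noise, shoulders and dye pull-up inflate counts. Rescore at 100 to 150 RFU, drop peaks below 0.5 to 1% of total area, bin within about 2 bp (wider for long fragments), and keep only peaks found in duplicate PCRs.
2. Small libraries undersample. With 30 clones, you'd miss a 5% type about one time in five, so check your rarefaction curves.
3. Your primers may amplify other organisms, so treat peaks without a matching clone as unassigned.

Rescore first, since it's free. If the excess persists, run last summer's DNA and a few single clones. Extra peaks from one clone indicate artefacts, while a simpler profile from the old DNA suggests real change. Amplicon sequencing would identify any remaining peaks.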